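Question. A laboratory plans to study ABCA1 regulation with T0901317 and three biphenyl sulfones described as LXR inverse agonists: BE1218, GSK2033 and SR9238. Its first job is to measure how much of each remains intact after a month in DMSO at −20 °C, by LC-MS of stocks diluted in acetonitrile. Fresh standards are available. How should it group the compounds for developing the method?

Model answer. Sorting by chemical family is tempting, and it can mislead when the readout is a receptor's response. Close analogues can act oppositely, probably by favouring different coregulators. Thus BE1218 appears to partially activate an astrocytoma ABCA1 reporter that GSK2033 and SR9238 suppress, and groups for that assay need signed cellular responses.

Such divergence requires a receptor and its partners. These samples contain only compound and solvent, and the instrument responds to chemical properties, for which structure is a sensible guide.

Group by family as usual. Develop one starting gradient for the three sulfones, and adjust conditions for T0901317 as needed. Calibrate each compound against its own fresh standard, and report the percentage remaining. No activity classification is needed for this job.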